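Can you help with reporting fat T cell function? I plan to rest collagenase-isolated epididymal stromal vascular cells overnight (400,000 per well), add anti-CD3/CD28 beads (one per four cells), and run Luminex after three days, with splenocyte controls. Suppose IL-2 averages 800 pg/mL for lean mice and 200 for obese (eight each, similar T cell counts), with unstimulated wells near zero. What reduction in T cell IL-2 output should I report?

The main thing to check is whether the difference could simply reflect fewer IL-2-producing cells. Obesity changes the composition of the stromal vascular fraction, so plating 400,000 total cells does not guarantee equal T cell numbers. Your counts are similar, however, and a small residual mismatch could not explain a fourfold gap. The beads act through the T cell receptor complex and CD28, and the unstimulated wells are near zero, so it is reasonable to attribute the IL-2 to T cells, with no meaningful background to subtract.

The calculation is therefore (800 − 200)/800, or 75%. Give both group means and a confidence interval, using the eight mice per group as replicates, and show the splenocyte results alongside to indicate whether the effect extends beyond fat. Describe the measurement as IL-2 accumulated in the supernatant over three days.

Report a 75% reduction in stimulated T cell IL-2 output in stromal vascular cultures from obese versus lean mice (200 versus 800 pg/mL), at comparable T cell numbers.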